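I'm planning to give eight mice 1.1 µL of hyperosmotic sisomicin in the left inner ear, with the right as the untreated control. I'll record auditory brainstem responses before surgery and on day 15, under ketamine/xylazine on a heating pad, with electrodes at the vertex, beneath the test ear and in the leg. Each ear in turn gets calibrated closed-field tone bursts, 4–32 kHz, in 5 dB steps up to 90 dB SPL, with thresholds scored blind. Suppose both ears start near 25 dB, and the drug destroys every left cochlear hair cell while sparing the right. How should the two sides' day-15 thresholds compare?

With no hair cells, the left cochlea cannot transduce sound, so my first expectation is no response at 90 dB on that side. But I am recording from a whole head that still contains one good cochlea, and I need to ask whether the left-sided tones can reach it.

A closed-field coupler reduces leakage, but loud sound still crosses through the skull and surrounding air. The right ear responds at about 25 dB, so keeping a 90 dB tone inaudible to it requires more than 65 dB of interaural attenuation. For a mouse, my rough estimate is 40–60 dB, depending on frequency and seal. That would leave 30–50 dB at the right ear, enough to evoke a response.

Would placing the electrode beneath the left ear protect me? I don't think so, because the vertex electrode picks up brainstem activity driven from either side. Wave I should be weak or missing, but later waves would remain, and a blinded scorer would reasonably mark them as a threshold.

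I therefore expect the right side to stay near 25 dB and the left to show apparent thresholds of roughly 65–85 dB SPL, with no response only at frequencies where isolation is especially good. The gap would measure attenuation across the head and make complete deafness look like partial loss. I would retest the left while masking the right with noise sufficient to cover the crossed tone, or after ablating the right cochlea terminally. The left responses should then disappear, and hair cell counts would confirm the lesion.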